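Anyone benchmarking protein interaction software would assume that the program with the most confirmed predictions is best at finding partners. Yet a program can win by proposing that proteins bind themselves, which is much more often true. Fresh experiments uphold those guesses, and only scoring self-pairs separately reveals where the lead came from.

A measurement can thus be accurate and repeatable while owing its size to something other than the quality it is taken to show.

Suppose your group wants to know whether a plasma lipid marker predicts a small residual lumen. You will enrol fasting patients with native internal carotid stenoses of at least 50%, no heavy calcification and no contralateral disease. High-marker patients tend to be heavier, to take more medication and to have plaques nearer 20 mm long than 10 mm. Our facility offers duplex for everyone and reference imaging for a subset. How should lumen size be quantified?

Jet velocity is the obvious choice, but it may reward length as the benchmark rewards self-pairs. From around 7 mm, longer carotid lesions can show higher velocities at a given area. This runs against viscous reasoning and has no established explanation. A marker of plaque extent could therefore pass for a marker of tightness, and rescanning would only reproduce the error.

Every lesion has a length, so there is no subset to discard. Ask us to record total length in diastole, in the longest view, alongside peak-systolic velocity. Two observers should measure it, because duplex length is unvalidated. Fit velocity against length divided by area in the reference subset, and use that fit to estimate rough areas. Other groups' results are mixed, so test it on reserved patients, then check whether the marker still predicts area among lesions of comparable length.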